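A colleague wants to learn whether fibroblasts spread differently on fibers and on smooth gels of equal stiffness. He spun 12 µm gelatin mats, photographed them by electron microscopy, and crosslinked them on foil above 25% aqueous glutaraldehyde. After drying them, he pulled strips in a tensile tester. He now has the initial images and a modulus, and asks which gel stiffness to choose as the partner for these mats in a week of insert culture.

He cannot choose the gel yet, because his fibrous sample may no longer be fibrous. The images predate exposure to very humid vapor, which can turn unprotected gelatin into a nearly continuous sheet. He could end up comparing two smooth surfaces. Cutting back the crosslinking would merely risk losing the mats during culture.

The most important change is to crosslink the gelatin on a much thicker bed of polyvinylpyrrolidone (PVP) fibers. This bed appears to absorb the moisture, losing its own structure while the gelatin retains its diameter. It also remains soluble. He should proceed as follows.

1. Prepare 10% w/v PVP (1.3 MDa) in ethanol, and collect about 175 µm at 10 kV and 5 mL/h, near 20% relative humidity and 30 °C.
2. Deposit gelatin straight onto it, using a calibration of thickness against dispensed volume. Hold the stack in a desiccator.
3. Expose it intact over 25% glutaraldehyde for 90 minutes at room temperature, using a closed chamber in a fume hood.
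4. Image each face, and compare about 100 gelatin fiber widths with their starting values. Separate fibers above and a film below are the desired outcome.
5. Fasten the brittle stack into the insert with gelatin toward the cells, avoiding sharp bends and any prior contact with water or ethanol.
6. Immerse it to remove the PVP, quench in 2 M glycine for four hours, wash twice with buffered saline, and equilibrate in medium.

How much the backing helps is not established, so his first batch should include gelatin alone, with mat area and chamber volume held constant.

Finally, he should measure the modulus wet, once the PVP is gone, and match the gel to that value. His present dry value is unsuitable, and testing the new stack dry could overstate culture stiffness ten-thousandfold or more.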